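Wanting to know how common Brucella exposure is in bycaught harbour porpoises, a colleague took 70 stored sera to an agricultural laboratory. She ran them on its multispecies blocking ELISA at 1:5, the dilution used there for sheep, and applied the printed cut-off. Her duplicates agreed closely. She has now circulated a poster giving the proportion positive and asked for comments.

The poster needs evidence that unexposed porpoises test negative at this dilution. A blocking assay registers whatever impedes its detecting antibody, so concentrated serum can produce false positives with excellent duplicate agreement. Dolphin serum does this badly enough at 1:5 to misclassify a fifth or so of unexposed animals on the INgezim kit. The tentative dolphin dilution of 1:20 cannot simply be borrowed, however, because porpoises need their own titration.

She should obtain sera from culture-positive porpoises and seek dozens from porpoises in human care with negative past serology, no compatible signs and no wild contact. Both sets should be assayed in duplicate at 1:5, 1:10, 1:20 and 1:40. After plotting inhibition, she should select the dilution that retains the most infected animals among those yielding no false positives. Diluting beyond need loses weak responses. Ideally she would confirm the choice on fresh reference sera, with confidence intervals.

Such negatives may be scarce, and bycaught animals cannot replace them. Without them, the poster should call the proportion unvalidated and possibly inflated.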